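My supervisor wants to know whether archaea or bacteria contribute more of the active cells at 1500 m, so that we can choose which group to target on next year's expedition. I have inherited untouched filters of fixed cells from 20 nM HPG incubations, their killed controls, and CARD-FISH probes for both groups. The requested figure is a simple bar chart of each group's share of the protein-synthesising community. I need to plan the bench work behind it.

Active cells at this depth are often only slightly brighter than background, so preparation decides which ones get counted. If one group labels more weakly, poor detection will shrink its bar and could reverse my ranking.

I therefore cannot begin with the probe protocol's agarose step, which would raise click background about twofold. Nor will I use regular azide and forfeit perhaps half the detectable cells. I will treat naked wedges for 30 minutes in darkness with fresh copper click solution containing 5–10 µM Alexa Fluor 488 picolyl azide, then wash and dry them. Embedding in 0.1% low-melting agarose, permeabilisation and hybridisation with a different colour come next. Finally, I will dry the wedges cells-down onto 3% gelatine slides and strip off the membrane, shedding about two thirds of the background.

With exposure fixed and under 2% of killed cells scoring positive, each share is probe-positive, HPG-positive cells divided by all HPG-positive cells, all confirmed by DAPI. This combined workflow has not been validated, so I will first check that both groups and their signals survive it on trial wedges.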